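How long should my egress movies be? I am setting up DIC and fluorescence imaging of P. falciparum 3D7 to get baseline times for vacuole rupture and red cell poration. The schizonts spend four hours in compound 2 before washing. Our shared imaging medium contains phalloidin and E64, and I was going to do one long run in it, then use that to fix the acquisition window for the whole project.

Egress times recorded in E64 include the drug's own effect on the schedule. Although it is used to stop the final burst, it can also make vacuole rupture and poration take roughly twice as long from washout, with a wider spread. A window chosen that way could miss early events in untreated cells, and your baseline would be inflated.

Make up the medium with phalloidin but no E64. Wash into it at 37°C, start the clock, and be recording within about 4.5 minutes. Continue to about 30 minutes, then trim the window to fit what you see. Expect most ruptures very roughly 5 to 20 minutes after washout. Dye enters only seconds before the cell bursts, so use fast frames, or give the burst time as an upper bound.

Save the shared medium for a separate dish that asks whether cells porate at all. Experience differs between labs, so score vacuole rupture in both dishes to see whether you get the delay. Do not simply halve the E64 times, because the factor is not established well enough.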